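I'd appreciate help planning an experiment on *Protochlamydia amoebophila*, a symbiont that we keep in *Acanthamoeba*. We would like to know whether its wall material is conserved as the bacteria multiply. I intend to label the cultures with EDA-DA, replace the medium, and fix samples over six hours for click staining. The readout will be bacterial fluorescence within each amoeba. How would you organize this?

Pair your plain-medium chase with one in which you have verified that incorporation is blocked. Otherwise, a constant signal could mean either that the wall persists or that lost label is being replaced.

The reason comes from replicating *Chlamydia trachomatis* L2 in cycloheximide-treated mouse fibroblasts. There, EDA-DA ring signal vanishes within an hour of MreB inhibition and recovers after drug removal without added probe, even with excess unlabeled D-Ala-D-Ala present. Whether your symbiont does this needs testing, as follows.

1. Establish labeling. The *C. trachomatis* pulse, 4 mM EDA-DA for 2 hours, is a starting point. Include probe-free cultures for background.
2. Validate the block. Try 125 µM MP265 or 75 µM A22 together with probe, and confirm that labeling stops promptly. If it continues, that treatment cannot serve as your block. Don't fall back on D-Ala-D-Ala or ampicillin, which only reduce labeling in *C. trachomatis*, or on D-cycloserine, which increases relabeling there.
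3. Pulse, wash, and fix a baseline sample. Chase parallel cultures for 1 hour with and without the validated inhibitor.
4. Compare total bacterial fluorescence per amoeba. Avoid mean intensity, which bacterial growth dilutes.
5. Wash additional inhibited cultures into medium lacking both drug and probe, and fix at 30 and 60 minutes. Increasing signal demonstrates stored or recycled label, without demonstrating rapid turnover.
6. Give fresh probe to another washed culture to confirm that synthesis resumes. A missing rebound settles nothing alone, because the bacteria may still be stalled or the label may have leaked away.

If the ordinary and verified blocked chases agree, your simple design is adequate for the period compared. If they diverge, or signal rebounds, present the six-hour curve as net retention. Interfering with MreB might itself cause wall breakdown, so write up any extra decline in the treated cultures as loss under MreB inhibition.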